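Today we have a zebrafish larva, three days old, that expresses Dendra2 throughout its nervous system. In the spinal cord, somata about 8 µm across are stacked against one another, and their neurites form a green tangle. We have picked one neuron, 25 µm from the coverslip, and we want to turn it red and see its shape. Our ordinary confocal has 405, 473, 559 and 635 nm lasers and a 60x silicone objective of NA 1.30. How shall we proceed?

Aim the 405 nm laser at that soma, and you may end up drawing several neurons as one. Violet light converts Dendra2 along its whole cone, even at low power, so cells above and below turn red while your focal plane looks perfect.

Use primed conversion instead. Blue light creates an intermediate that lasts milliseconds, and red light converts it. Needing both beams is probably why conversion concentrates at their shared focus. With visible red light and high NA, you need no beam-separating optics.

First, and most important, keep that NA 1.30 lens and mount the target shallow. Expect a converted zone about 4 µm thick at 20 µm depth, and twice that at 50 µm. Near NA 1.05, even a shallow zone is thicker than our cell.

Second, measure power at the sample. Set 473 nm to 2–4 µW and 635 nm to 1–2 mW, about 1:500. Don't substitute near-infrared light, which may need extra optics.

Third, choose the fastest scan, about 2 µs per pixel, because slower scanning widens the zone.

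Fourth, focus on the soma's center and scan a circle 4–5 µm across, inside its borders, with both lasers on simultaneously for several seconds to a minute. Check the red signal with 559 nm excitation between bouts. If it is faint, scan longer or repeat after half an hour. A weaker red laser may need several minutes. Leave the blue power alone, since raising it bleaches Dendra2.

Fifth, take a z-stack and confirm in side views that only one cell is red. Spare larvae will show you the shortest exposure your final imaging setup can detect.

Finally, wait 2–4 hours for red protein to fill the neurites.

Those thicknesses come from gels, and evidence in living fish is limited to examples, so check the cell's health before any functional work.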